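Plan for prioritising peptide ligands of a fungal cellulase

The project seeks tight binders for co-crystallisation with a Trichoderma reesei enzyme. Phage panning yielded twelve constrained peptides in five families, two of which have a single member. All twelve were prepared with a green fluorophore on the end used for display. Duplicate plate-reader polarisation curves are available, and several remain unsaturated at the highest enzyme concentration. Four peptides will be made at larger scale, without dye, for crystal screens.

A ranking taken straight from these curves could put the best ligand last. The curves describe conjugates, and an end that accepted a phage protein may not accept a fluorophore. The dye or linker might obstruct binding or change the peptide's shape, enough to make a nanomolar ligand appear micromolar. Close duplicates cannot reveal this. The evidence for such errors is narrow and establishes neither their frequency nor a generally safer terminus, so we will test our own peptides.

1. **Materials.** We will obtain every peptide unlabelled and with dye at the opposite end, keeping spacers short and structures otherwise identical. Unlabelled material has first claim on funds. Meanwhile, all weak results will remain unresolved, particularly those from single-member families.

2. **Direct titration.** Enzyme will be titrated into about 1 nM conjugate. Anisotropy will be fitted using the bound fraction f = [S − √(S² − 4RL)]/(2L), where R is total enzyme, L is total conjugate and S = R + L + Kd. Differences between termini well beyond replicate scatter will be flagged as probable label interference.

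3. **Unlabelled affinity.** Each free peptide will compete against a tracer, with enough enzyme to bind 50–80% of that tracer. We will fit the full competitive equilibrium using the tracer's own Kd, because Ki = IC50/(1 + L/Kd) ignores depletion.

4. **Ambiguous cases.** Surface plasmon resonance will be used where competition midpoints cluster near the enzyme concentration. It will also be used where a peptide fails to displace another family's tracer, since the two may occupy different sites.

5. **Decision.** The four peptides will be chosen on unlabelled affinity. Avidity can carry poor ligands through panning, but rejection for weak binding will require a weak unlabelled result.

6. **Later use.** A conjugate will become a routine tracer only if its Kd is within a few-fold of its parent's. Any new attachment will prompt a fresh affinity measurement.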